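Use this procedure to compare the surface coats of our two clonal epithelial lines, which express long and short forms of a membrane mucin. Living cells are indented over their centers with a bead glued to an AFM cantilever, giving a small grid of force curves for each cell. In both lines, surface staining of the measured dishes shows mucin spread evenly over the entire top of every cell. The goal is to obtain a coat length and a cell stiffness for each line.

1. **Use the standard pooled analysis.** Curves need sorting when the probe lands on a mixture of coated and bare sites, as it does on excised endothelium. There, bare sites produce artificial short brushes and inflated moduli that contaminate the average. Our staining shows complete coats in both lines, so no sorting or coverage estimate is needed.

2. **Calibrate and clean the data.** Apply the day's deflection sensitivity and spring constant, subtract the baseline, and remove traces in which the cell moved. Errors here carry into every fitted value.

3. **Fit the cell body near the highest load.** Use F = (16/9)E√R δ^(3/2), where F is force, R is bead radius and δ is indentation. Record the modulus E and contact position Z₀. The coat is mostly flattened in this range, so the response chiefly reflects the cell.

4. **Convert travel into separation.** Compute h = Z₀ − Z + d + δ, where Z is piezo position increasing toward the dish, d is deflection and δ comes from the cell fit. This keeps deformation of the cell from being counted as coat thickness.

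5. **Fit the coat.** Apply F = 50k_BT R N^(3/2) L exp(−2πh/L), with thermal energy k_BT, to find length L and grafting density N. Stay within 0.2 < h/L < 0.9, because the exponential approximation fails outside that window.

6. **Average all accepted curves.** Calculate means of log L and log E for each cell and then for each culture. Logarithms suit these skewed quantities, and averaging in stages keeps heavily sampled cells from dominating.

7. **Compare the lines across independent cultures.** Repeated indentations of one cell are not biological replicates. Report geometric means with confidence intervals, and read a lower L as a thinner coat, since every site measured has one.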